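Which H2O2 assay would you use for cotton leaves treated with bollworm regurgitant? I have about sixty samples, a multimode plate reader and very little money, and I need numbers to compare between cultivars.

I'd use ferrous xylenol orange (FOX). It costs very little, reads by absorbance, and is sensitive enough for leaf extracts. Cotton's phenolics interfere, so include cleanup and catalase blanks.

1. Freeze about 100 mg of weighed leaf at a fixed time after treatment. Include wounding plus water controls for every cultivar.
2. Grind in 1 mL of cold 0.1% TCA with about 30 mg PVPP, spin cold for ten minutes at 12,000 g, and assay promptly.
3. Make fresh reagent containing 250 µM ferrous ammonium sulfate, 100 µM xylenol orange and 100 mM sorbitol in 25 mM sulfuric acid.
4. Bring two portions of each extract to about pH 7 and treat one with catalase for ten minutes.
5. Mix 20 µL with 180 µL reagent in duplicate, wait 30 minutes, and read at 560 nm against 0 to 100 µM H2O2 standards in matching solution.
6. Subtract the catalase blank and report nmol per gram fresh weight.

Pilot a few samples to choose the time point and check spike recovery in each cultivar, since differences in tannins can masquerade as differences in peroxide.

Amplex Red is worth the expense if levels are too low for FOX. Luminol with leaf discs is better for early kinetics, though it gives relative values and regurgitant can quench it.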